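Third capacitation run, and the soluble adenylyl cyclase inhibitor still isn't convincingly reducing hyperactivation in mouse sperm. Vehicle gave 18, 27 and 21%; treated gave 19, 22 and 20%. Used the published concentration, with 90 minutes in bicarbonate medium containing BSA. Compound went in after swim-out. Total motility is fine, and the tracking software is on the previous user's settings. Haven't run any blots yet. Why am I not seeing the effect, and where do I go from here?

My best bet is that the inhibitor arrives too late. Bicarbonate activates soluble adenylyl cyclase within a minute, so if your swim-out medium contains it, signaling has already started. The causes I'd consider, in order, are these:

1. The pathway is already active. Collect sperm in bicarbonate-free, BSA-free HEPES medium, preincubate with inhibitor for 10 to 15 minutes, then add capacitating medium. Keep inhibitor in every dilution, including for tracking.
2. There is too little free drug. BSA can bind these compounds, so match the paper's albumin concentration and try fresh stock at one, three and ten times your dose, watching motility. If you're using KH7, switch to the cleaner LRE1 or TDI-10229.
3. The software isn't identifying hyperactivation. Check for mouse settings, at least 60 frames per second and a chamber around 100 µm deep, then inspect classified tracks by eye. Reanalyze saved videos first, since that costs no mice.

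Next run, split one mouse's sperm into noncapacitating medium, capacitating vehicle, early inhibitor, and early inhibitor plus 1 mM dibutyryl cAMP as a rescue. Track at least 200 sperm each, and blot for phospho-PKA substrates at 15 minutes and phosphotyrosine at 90.

If noncapacitated and vehicle sperm score alike, fix the scoring or medium first. Unsuppressed phosphorylation points to the drug. If phosphorylation falls but properly scored hyperactivation persists, residual cAMP may suffice, so try a more potent inhibitor.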